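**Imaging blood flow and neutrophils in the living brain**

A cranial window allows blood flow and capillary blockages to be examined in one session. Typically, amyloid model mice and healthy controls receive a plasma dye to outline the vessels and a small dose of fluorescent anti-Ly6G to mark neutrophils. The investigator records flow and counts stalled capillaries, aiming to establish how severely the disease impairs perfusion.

Give the antibody last. First record resting flow and count stalls as stationary shadows in the labelled plasma, and calculate the deficit from these baselines. A dose of about 0.1 mg/kg spares neutrophils but can still raise flow in the model, probably by weakening their attachment to vessel walls. Healthy mice have few blockages to clear, so treating both groups alike can shrink the difference. This rests on limited evidence, with mixed results across laboratories. Verify it locally by remeasuring the same regions after injection in both genotypes, including isotype controls.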